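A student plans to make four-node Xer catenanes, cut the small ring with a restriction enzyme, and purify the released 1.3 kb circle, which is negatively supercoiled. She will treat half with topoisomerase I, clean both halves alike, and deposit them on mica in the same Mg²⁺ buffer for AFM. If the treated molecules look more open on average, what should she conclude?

A closed DNA ring can trade writhe for twist, so its surface crossings need not reflect its supercoiling in solution.

**When can shape give a backwards answer?** Small right-handed catenanes deposited with Mg²⁺ can look more open when negatively supercoiled than when nicked.

**Does that apply to her sample?** No. Cutting away the partner leaves a small unlinked circle, and such circles look more open on average when relaxed, given identical deposition.

**How should she read the images?** She should take the usual reading and conclude that the enzyme relaxed the DNA.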